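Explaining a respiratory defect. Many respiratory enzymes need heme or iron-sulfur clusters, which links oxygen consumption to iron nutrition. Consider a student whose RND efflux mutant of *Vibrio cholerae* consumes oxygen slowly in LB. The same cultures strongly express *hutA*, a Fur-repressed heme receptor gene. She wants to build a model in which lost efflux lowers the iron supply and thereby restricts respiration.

The model's first link needs its own evidence. The *hutA* promoter also responds to CpxR, an envelope stress regulator activated when RND efflux fails. In LB, this input accounts for the increase, and other Fur targets are essentially unmoved. Restoring normal expression with iron would prove little, since iron also quiets Cpx. So does blocking siderophore synthesis, which suggests that trapped vibriobactin causes the stress.

The student should grow four strains to mid-logarithmic phase: wild type, mutant, and each without *cpxR*. She should measure *irgA*, *tonB1* and *vibF* beside *hutA*, verify their responsiveness with a chelator, and compute mutant-to-wild-type ratios within each *cpxR* background. A shared rise that survives the deletion would justify her proposed link. A solitary *hutA* rise that collapses to a ratio near one means that the model should begin with Cpx activation, with no claim of general starvation.

Respiratory proteins might still lose iron locally without Fur registering it. That mechanism remains a proposal, and she would need to examine their cofactors directly.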